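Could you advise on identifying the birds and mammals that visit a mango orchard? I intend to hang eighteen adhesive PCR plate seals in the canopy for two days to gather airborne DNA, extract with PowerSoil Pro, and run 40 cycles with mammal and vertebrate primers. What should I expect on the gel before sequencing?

Your trapping surface will double as an ingredient of the extraction. Materials that are good at holding particles aren't necessarily harmless to the reactions that follow, so a heavy catch can still make a poor sample.

With plate seals, expect several bands of different lengths from both primer pairs. The glue may be responsible, but the cause is unproven, and so is how many visitors you could identify from such products. You could lose the fruiting season to troubleshooting, since switching kits, altering lysis and removing inhibitors don't clear the bands.

Give up the stickiness and hang dry sterile cotton gauze, about 7.5 cm square. Replace PowerSoil too, as cotton's benefit depends heavily on the kit. With DNeasy Blood & Tissue, limited evidence puts it at twice the taxa of smaller paraffin gauze collectors. Lyse each piece whole for an hour, skip bead beating, and elute twice with 50 µL. If any seals are already out, check a few on a gel before buying libraries.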